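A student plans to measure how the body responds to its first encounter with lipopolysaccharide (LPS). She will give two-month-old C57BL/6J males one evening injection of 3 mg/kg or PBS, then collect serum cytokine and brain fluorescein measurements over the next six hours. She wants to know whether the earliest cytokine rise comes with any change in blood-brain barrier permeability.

**When does one injection fall short?**

When the goal is reliable leak, 3 mg/kg may give too little, while 5 mg/kg can kill. Giving 2 mg/kg intraperitoneally on two consecutive evenings produces leak, apparently with few deaths. Labs' results differ, so anyone with that goal should pilot both schedules.

**Which fact decides this case?**

She is studying the opening hours of a first exposure. A second dose would change her question.

**What should she do?**

She should give the single injection and compare with time-matched PBS controls, as planned.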